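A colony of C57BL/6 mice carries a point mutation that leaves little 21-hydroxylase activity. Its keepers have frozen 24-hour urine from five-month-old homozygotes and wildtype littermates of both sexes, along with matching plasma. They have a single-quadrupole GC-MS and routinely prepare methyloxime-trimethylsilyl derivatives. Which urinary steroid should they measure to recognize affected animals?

Follow the steroid from gland to urine. Adult mouse adrenals lack CYP17A1, so the block causes progesterone to accumulate. Reduction gives tetrahydroprogesterone, mass 318. Human analogy would suggest nearby products such as pregnanediol, but mice hydroxylate much further. Three extra hydroxyls, tentatively at 6, 11 and 16, give the marker for both sexes: 318 + 3 × 16 = 366.

Derivatization adds 29 per ketone and 72 per hydroxyl, so 366 + 29 + 4 × 72 = 683. Successive losses of 31 and 90 predict m/z 652 and 562.

Therefore, acquire full scans and seek this mutant-enriched peak within each sex. Tetrahydrocortisol yields identical arithmetic, so examine the entire spectrum and retention index before choosing measurement ions. Without a standard, identity is tentative and amounts are semiquantitative. Test sex-specific cutoffs on separate genotyped animals and against plasma progesterone, since the evidence covers only one line and age.

On the product side, corticosterone falls comparatively little. Its metabolite tetrahydrocorticosterone is undetectable even in wildtype male urine, so it can support a result only in females.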